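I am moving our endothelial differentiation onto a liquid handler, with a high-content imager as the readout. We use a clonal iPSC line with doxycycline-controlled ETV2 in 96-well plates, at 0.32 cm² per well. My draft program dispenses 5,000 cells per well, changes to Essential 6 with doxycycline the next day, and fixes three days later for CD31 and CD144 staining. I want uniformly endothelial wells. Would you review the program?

The most valuable edit is to fill the induction reservoir with plain DMEM/F12 and 1 µg/mL doxycycline, with no other additions. Essential 6 lacks pluripotency growth factors, but that does not guarantee good conversion. The base medium can determine whether a minority or nearly all of the cells end up endothelial, and Essential 6 is suspect because it contains insulin, which lowers purity.

Next, dispense 32,000, 64,000 or 96,000 cells per well onto Matrigel in mTeSR with ROCK inhibitor. That spans 100,000–300,000 cells/cm² and should give almost full coverage overnight. Counts decline during the three unsupplemented days, so spare growing space gains you nothing. If you need more cells, replate unfixed wells afterward on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2.

Findings on medium are inconsistent across groups, so keep Essential 6 columns at each density on your first plate. Score the double-positive fraction and cell count, and flag colony-like aggregates as incomplete conversion.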